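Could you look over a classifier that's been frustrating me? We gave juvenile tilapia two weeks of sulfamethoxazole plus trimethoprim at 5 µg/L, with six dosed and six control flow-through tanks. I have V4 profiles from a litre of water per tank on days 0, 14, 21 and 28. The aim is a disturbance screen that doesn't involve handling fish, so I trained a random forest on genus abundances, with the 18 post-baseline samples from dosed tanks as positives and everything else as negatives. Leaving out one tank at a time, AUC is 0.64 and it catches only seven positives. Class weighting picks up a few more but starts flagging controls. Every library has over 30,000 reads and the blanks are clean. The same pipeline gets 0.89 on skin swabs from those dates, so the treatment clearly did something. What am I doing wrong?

My best bet is that your labels ask the water to remember a treatment it has already flushed out. Days 21 and 28 supply 12 of your 18 positives, but after a low dose, flow-through water can resemble controls within a week while skin stays altered, probably because the drug and suspended bacteria wash away. Catching seven is about what you'd expect if only day 14 carried a signal. Control-like positives encourage the forest to learn tank identity, and weighting them would produce your false alarms.

The timing varies between systems, so plot your existing held-out probabilities by day and treatment, and compare dosed with control tanks within each day using Bray–Curtis distances and PERMANOVA. The pattern should separate three explanations:

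- If day 14 separates and later days don't, it's washout. Retrain with day 14 dosed samples as positives, leaving the dosed recovery samples out of training and scoring them afterwards. Count a later date as positive only if it still diverges from same-day controls, judged on training tanks alone. Evaluate against day 14 controls so that date can't do the work.
- If even day 14 overlaps, the water may mostly reflect your inflow, with little response at 5 µg/L. Try the genera that respond on skin, selecting them within each training fold, since shed bacteria could be swamped by the background.
- If groups separate within each day but scores drift between dates, temporal or batch variation is masking the effect. Express abundances relative to same-day controls, using only training tanks as the reference.

With just six positive tanks, I'd filter rare genera and try ridge logistic regression on centred log-ratios alongside the forest. Keep leaving out whole tanks, test significance by permuting treatment among tanks, and treat any improvement from relabelling as exploratory until a new trial confirms it.

Next time, sample inflow and tank water during dosing and at one, three and seven days afterwards to find the detection window. Include the last dosing day, as low doses can take two weeks to show in water. A negative water screen doesn't mean the fish have recovered, so if you need to detect lingering disturbance, try biofilm coupons or settled faeces, validated against skin swabs. Both avoid handling fish and may hold a signal longer. Save some DNA for sul1 and intI1 qPCR too, normalised to 16S.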